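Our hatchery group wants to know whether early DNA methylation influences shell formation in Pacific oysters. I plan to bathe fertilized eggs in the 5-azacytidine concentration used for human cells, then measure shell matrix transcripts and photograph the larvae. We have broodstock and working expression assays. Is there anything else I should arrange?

Arrange a drug screen with direct methylation measurements, because malformed shells could reflect toxicity alone. Cytidine analogs behave unpredictably across invertebrates, and yours can wreck development without detectably demethylating. Compare it with zebularine (10–100 µM), GSK-3484862 (about 5 µM) and matched solvent in at least three crosses. GSK-3484862 is effective and gentle in Nematostella, though oysters may differ. Assay global CpG methylation by enzymatic methyl sequencing, and select the lowest reliably demethylating dose that preserves gastrulation and body plan. Replicate for the reduction you actually find, which may be just a few percent.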